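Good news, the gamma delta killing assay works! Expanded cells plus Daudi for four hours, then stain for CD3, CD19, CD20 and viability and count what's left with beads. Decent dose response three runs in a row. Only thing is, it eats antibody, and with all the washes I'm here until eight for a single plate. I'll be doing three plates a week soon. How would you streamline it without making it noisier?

I'd go no-wash and drop the antibodies. Label Daudi in bulk with CellTrace Violet (about 1 µM, 20 minutes at 37°C), quench, wash and plate as usual. At four hours, add 7-AAD and counting beads, wait ten minutes and count live violet targets.

Keep the plate cold, resuspend well and collect at least 1,000 to 2,000 beads per well, ideally using a plate loader. Calculate killing against triplicate Daudi-only wells. Adding EDTA to 2 mM with the dye loosens conjugates, which your singlet gate would otherwise score as kills.

Run it once alongside your current method. If acquisition still keeps you late, luciferase-expressing Daudi let you read a plate in minutes.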